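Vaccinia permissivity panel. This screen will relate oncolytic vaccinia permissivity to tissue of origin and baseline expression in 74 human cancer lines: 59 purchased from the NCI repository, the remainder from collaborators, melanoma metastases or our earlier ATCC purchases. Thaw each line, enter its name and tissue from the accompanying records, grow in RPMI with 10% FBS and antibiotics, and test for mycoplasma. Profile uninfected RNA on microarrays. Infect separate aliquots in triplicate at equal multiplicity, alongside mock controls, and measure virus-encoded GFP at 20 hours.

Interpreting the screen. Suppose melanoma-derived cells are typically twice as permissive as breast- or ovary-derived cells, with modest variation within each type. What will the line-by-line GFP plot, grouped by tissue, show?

Let's put breast and ovary at one unit and melanoma at two, then ask whether the assay preserves that gap. Vaccinia produces progeny within roughly 8 to 12 hours, so 20 hours allows some secondary infection, while cells divide once at most. Could we run out of uninfected cells? Effective multiplicities of 0.2 and 0.4 initially infect about 18% and 33%, whereas 3 and 6 both infect at least 95%. A high dose would flatten percent-positive readings, but a low dose should retain the contrast.

Now we check the horizontal axis. We copied tissues from records, and mycoplasma testing cannot establish identity. Our 59 NCI lines are almost certainly the NCI-60 set, including MDA-MB-435, long called breast cancer but actually derived from the M14 melanoma. Current NCI listings correct this, but older records, including those for an earlier ATCC purchase, may say breast. Likewise, NCI/ADR-RES, once called breast, derives from ovarian OVCAR-8. That error would barely show, since both tissues sit at one unit. One melanoma among roughly six breast entries, however, raises their mean about 17% and stands out individually.

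So we expect high melanoma and lower breast and ovarian clusters, but wherever our records call MDA-MB-435 breast, we should see an apparent breast outlier at about twice its neighbours' signal, near M14. It would not indicate a permissive breast subtype. We should authenticate the lines by STR profiling, check melanocytic transcripts on our arrays, correct the labels and count related lines once.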